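Ethanol storage does not rule out host DNA depletion in milk

Brucella, a Gram-negative bacterium, remains detectable by shotgun sequencing at a few tens of cells per mL when milk is stored in 75% ethanol at −80 °C and then depleted of host DNA. Depletion selectively lyses animal cells and digests exposed DNA. Rejecting it on the assumption that ethanol also exposes all bacterial DNA discards a workable option, while total DNA extraction can bury scarce targets under host reads.

Bacterial cells possibly keep protecting their DNA after storage. Alternatively, many may become leaky, with some simply losing less DNA than the host. Detection therefore does not guarantee good recovery.

For scarce Brucella in raw or ethanol-stored milk, use depletion, keeping samples under appropriate containment until inactivated. Pellet the equivalent of 1 mL of milk at 16,000 × g, resuspend in 200 µL of PBS, and follow the HostZERO kit protocol, bead beating for 3 minutes at 50 Hz in a precooled mill. In raw milk, this raises Brucella's read share roughly tenfold to a thousandfold over total extraction. It can lose some bacterial families and resistance genes, so keep an undepleted portion if these matter. Sequence target-free milk and kit blanks, since practical experience is that kit DNA can mimic enrichment of Pseudomonadaceae.

Detection after ethanol storage is established for Brucella abortus in cow's milk with HostZERO, though without a direct sequencing comparison against total extraction or fresh milk. Other bacteria may tolerate the treatment less well.

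For other targets, spike milk well above the qPCR detection limit before any preservation, then store it like your samples. Extract triplicates using the same kit, with and without depletion, alongside target-free milk and blanks. Measure target and host copies by qPCR. If depletion raises the target-to-host ratio and leaves the target well above controls, confirm by sequencing at realistic target levels. Otherwise, use total DNA or change preservation. If neither arm yields target, troubleshoot storage, extraction and qPCR. This check cannot explain any losses.

Total DNA extraction remains right when it already gives enough target reads, when you need the animal's DNA, or when free DNA matters, as in a survey of all resistance genes. Otherwise, deplete for scarce Brucella, even after ethanol storage. For other scarce bacteria, run the comparison and adopt depletion where it improves detection.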